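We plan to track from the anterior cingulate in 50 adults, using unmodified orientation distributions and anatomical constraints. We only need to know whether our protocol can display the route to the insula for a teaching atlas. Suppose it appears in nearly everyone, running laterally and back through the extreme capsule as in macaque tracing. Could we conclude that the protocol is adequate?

Spurious streamlines are the usual worry, but agreement with tracer anatomy answers that well enough for an atlas. Your route does cross much heavier bundles, and trackers tend to be drawn along whichever orientation is strongest. In human frontal white matter, that often erases cingulate connections to the insula and ventrolateral prefrontal cortex. Dividing directional amplitudes by their across-subject standard deviation can bring them back.

You may well lose streamlines in this way too. However, diversion makes the route harder to find, and you are asking only whether it can be displayed. Those that went astray cannot cancel those that arrived.

So yes, the protocol would be adequate. Skip reweighting, build the atlas from the ordinary tracking, and state how many participants showed the route.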